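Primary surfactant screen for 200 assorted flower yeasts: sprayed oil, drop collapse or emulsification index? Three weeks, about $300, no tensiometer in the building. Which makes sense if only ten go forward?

Use sprayed oil. It detects small amounts of surfactant directly around colonies, and a basic airbrush with compressor costs roughly $100. Drop collapse is less sensitive and needs 200 liquid cultures, while emulsification index is laborious and also picks up polymers that barely lower surface tension.

- In week one, spot six to eight yeasts per plate, in duplicate, on agar with 5% glucose and 0.1 to 0.3% yeast extract, since high sugar and limited nitrogen favor glycolipids. Grow at 25°C.
- On days three and seven, mist one set with light mineral oil at about 15 psi in a biosafety cabinet. Under oblique light, immediately measure the halo of altered droplets from the colony edge. Use a Tween spot and bare agar as controls.
- In weeks two and three, grow the best 25 in triplicate broths for a week. Add 10 µL of culture to a thin oil film on water, and advance the ten with the largest consistent clearings.

Test whole broth as well as supernatant, because sophorolipids and other yeast glycolipids can settle with the cells. If hits are scarce, retry some negatives in broth with 2% vegetable oil, though released fatty acids can give false positives. If you can't contain the spray, use drop collapse on cultures grown in deep-well plates.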